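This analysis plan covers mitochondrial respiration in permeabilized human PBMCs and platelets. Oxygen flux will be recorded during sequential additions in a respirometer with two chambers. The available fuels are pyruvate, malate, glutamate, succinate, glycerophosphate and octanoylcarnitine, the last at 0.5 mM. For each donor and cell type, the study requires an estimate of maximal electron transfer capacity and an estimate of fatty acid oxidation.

The usual approach is to combine all fuels and treat the final uncoupled rate as maximal. However, 0.5 mM octanoylcarnitine can reduce uncoupled flux in these cells on NADH-linked substrates, with or without succinate. Later readings would then underestimate capacity, so the endpoints will be measured separately.

1. Chamber A will receive pyruvate, malate, glutamate, succinate and ADP to give ADP-stimulated capacity, P. Uncoupler titration will then give electron transfer capacity, E. This chamber will receive no octanoylcarnitine.

2. Chamber B will remain coupled while it receives ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c. Fatty acid oxidation will equal the flux after cytochrome c minus the low-malate flux.

3. Chamber B will next be brought to A's substrate concentrations and uncoupled. Its rate will be called maximal only if it agrees with A's.

4. Both chambers, already containing succinate, will receive glycerophosphate and rotenone. Uncoupler will be retitrated, since platelets in particular may need more. Disagreement will prompt a dosing check. Agreement cannot rule out inhibition of the NADH pathway, which rotenone blocks.

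5. Antimycin will end each run, and residual consumption will be subtracted from all rates.

6. We will calculate (E − P)/E. Any E clearly below P will be reviewed for inhibition, drift or incorrect uncoupler dosing.

7. Samples sufficient for only one chamber will follow protocol A, unless paired runs have validated early octanoylcarnitine addition.

8. Because the inhibition's size, dose dependence and mechanism are unestablished, a pilot will compare octanoylcarnitine and vehicle injections at the uncoupled plateau. Fractional loss will equal 1 − (flux after/flux before), using corrected readings near the injection. A loss alone will not be classified as a fatty acid oxidation defect.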